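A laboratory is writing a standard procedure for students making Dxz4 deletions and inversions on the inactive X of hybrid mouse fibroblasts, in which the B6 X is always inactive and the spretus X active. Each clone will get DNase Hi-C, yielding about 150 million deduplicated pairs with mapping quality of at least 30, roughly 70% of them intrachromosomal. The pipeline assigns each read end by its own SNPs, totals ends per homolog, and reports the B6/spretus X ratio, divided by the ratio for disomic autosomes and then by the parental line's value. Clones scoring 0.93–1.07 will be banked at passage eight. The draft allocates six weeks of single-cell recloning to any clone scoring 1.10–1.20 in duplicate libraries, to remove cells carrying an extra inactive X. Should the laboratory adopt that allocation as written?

If read counts measure copy number, a score of 1.10 to 1.20 means that 10 to 20% of cells carry an extra inactive X. That is plausible in cultured fibroblasts, so we should see whether anything else could give the same score.

We start with the cells. Losing the spretus X would raise the ratio, but cells without their only active X should not persist. Whole-genome doubling leaves the ratio unchanged, and the edits themselves add no DNA.

Next, the fixed chromatin is cut with DNase, ligated and captured. DNA reaches the library only if it is accessible enough to be cut and then joined, so each homolog's yield depends on its packing as well as its abundance. Here we are deliberately editing Dxz4, which organises the inactive X into its two large domains. If deletion or inversion changes that chromosome's compaction or accessibility, it could yield more B6 ends from the same single copy. We don't know that the effect would reach 10 to 20%, but nothing in the pipeline excludes it. The autosomes don't carry the edit, and neither does the parental line, so neither normalisation would remove it.

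The reads are then mapped and assigned. Bias towards the B6 reference should largely cancel against the parent. Because each end is assigned by its own SNPs, a shift between intrachromosomal and interchromosomal partners doesn't in itself move counts between homologs. Sampling noise is tiny at this depth, and duplicate libraries guard against a bad preparation, but both would reproduce a real difference in chromatin recovery.

We could therefore spend six weeks recloning, only to recover the same score, or select against the structural phenotype we set out to study. I'm confident the allocation should not be adopted as written, although the cause in any given clone remains open. Have a score of 1.10 to 1.20 trigger X-chromosome DNA FISH on a few hundred nuclei alongside the parent, with an autosomal probe for ploidy, and reclone only when it confirms extra X copies.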